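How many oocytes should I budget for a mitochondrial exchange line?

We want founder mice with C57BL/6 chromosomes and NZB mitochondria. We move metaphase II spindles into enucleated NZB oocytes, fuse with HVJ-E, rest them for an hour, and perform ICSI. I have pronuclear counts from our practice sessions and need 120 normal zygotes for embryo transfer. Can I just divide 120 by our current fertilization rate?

Move ICSI ahead of the spindle exchange before you fix that budget. Aspiration and fusion can activate mouse oocytes even with HVJ-E, so some may resume meiosis without sperm during your hour of rest. Your current rate could include that avoidable loss.

Inject each intact NZB oocyte away from its spindle and place it immediately in about 2.5 µM cytochalasin B for 5–10 minutes. Remove its spindle, expose half the C57BL/6 karyoplast to HVJ-E for 40–60 seconds, and press it against the recipient membrane under the zona for 3–5 minutes. Wash thoroughly after fusion, because leftover drug can block polar body extrusion. Keep batches small enough to avoid pauses.

Then calculate f, the fraction of reconstructed oocytes with two pronuclei and a second polar body. It may approach your ICSI-only rate. You need 120/f reconstructions, so an f of 0.8 would mean 150, each using one oocyte of each strain, plus spares for handling losses.

Results are mixed across laboratories, so pilot both orders on age-matched oocytes alongside ICSI-only controls before ordering animals.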